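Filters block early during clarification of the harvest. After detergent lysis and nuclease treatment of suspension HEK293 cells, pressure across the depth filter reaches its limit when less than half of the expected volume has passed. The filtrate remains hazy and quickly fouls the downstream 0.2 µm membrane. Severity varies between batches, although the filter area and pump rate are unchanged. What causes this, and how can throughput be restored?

The likeliest cause is that fine debris and incompletely digested chromatin are overloading the filter, with batch differences reflecting cell density and viability. The hazy filtrate also suggests that the media are too open or that pressure is forcing fines through.

1. Incomplete digestion leaves viscous, sticky lysate. Try 50 U/mL nuclease with 2 mM MgCl2 for 1 to 2 hours at 37 °C and pH 7.5 to 8, mixing well. Add high salt only afterward, unless the enzyme is salt tolerant.
2. The filter train may be mismatched to the solids. Use a coarse grade of roughly 5 to 20 µm followed by a fine grade of roughly 0.2 to 1 µm, then a 0.45/0.2 µm membrane.
3. Excessive flux compacts debris. Start at 50 to 100 L/m²/h, vent fully, and keep differential pressure below about 1 bar.
4. Precipitates can form during holds, so filter promptly and keep pH and temperature consistent.

To distinguish these, give one aliquot extra nuclease, centrifuge another, and compare both with untreated lysate on small filters. Improvement with nuclease implicates DNA, while improvement only after spinning implicates solids. Haze that grows on standing suggests precipitation.

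Size the train on your worst batch with about 50% spare area, and check product recovery, since charged depth media can bind vector. If capacity remains poor, centrifuge first at about 4,000 × g for 20 minutes.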